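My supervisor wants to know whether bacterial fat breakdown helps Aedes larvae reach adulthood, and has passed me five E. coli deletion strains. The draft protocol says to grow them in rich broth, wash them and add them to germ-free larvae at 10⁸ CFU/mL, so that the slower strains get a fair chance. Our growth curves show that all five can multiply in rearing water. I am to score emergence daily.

The number that stops me is 10⁸. Larvae digest bacteria, so that many broth-grown cells probably provide nutrients that a mutant could not supply from the larval diet. Washing leaves those nutrients inside the cells. A strain that would lose a third to a half of its larvae from a small inoculum could look entirely normal.

I will pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside axenic controls, then test all five at the lowest reliable dose, 10³ by default. For 20 mL, that means diluting a washed 10⁹ CFU/mL suspension 10,000-fold and including 200 µL. I will plate it to check.

The worry about slow strains is best answered by counting CFU in water over time and in washed larvae. Poor development with normal counts suggests a metabolic contribution, which I will confirm by complementation. Low counts call for intermediate doses. I will keep 10⁸ as a rescue comparison, remembering that rescue would fit the feeding explanation without proving it.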